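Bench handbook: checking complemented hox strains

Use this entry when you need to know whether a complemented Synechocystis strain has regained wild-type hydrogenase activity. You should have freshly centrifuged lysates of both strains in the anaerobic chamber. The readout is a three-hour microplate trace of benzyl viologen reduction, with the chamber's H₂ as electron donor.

1. Run each cleared lysate through an anoxically equilibrated desalting column. The chamber alone may not prevent early stalling, and the column probably removes inhibitory small molecules or traces of oxygen.
2. Bring the eluate to 0.5 mg protein/mL and 2.5 mM reduced glutathione. Together, these steps can roughly double the peak rate and sustain activity for hours.
3. Always make the glutathione fresh, because its oxidized form slows the reaction.
4. Include wells of raw lysate and thiol-free eluate. The gain is thinly documented and varies between preparations, so confirm it yourself.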